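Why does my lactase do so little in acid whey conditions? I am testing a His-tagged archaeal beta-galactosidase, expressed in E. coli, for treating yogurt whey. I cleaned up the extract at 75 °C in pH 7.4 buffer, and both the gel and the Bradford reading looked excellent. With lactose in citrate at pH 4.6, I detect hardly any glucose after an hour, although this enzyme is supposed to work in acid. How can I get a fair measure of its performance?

Best answer: The usual first move is to add more extract, but that may only give you more sediment. Your gel and Bradford reading describe the sample at pH 7.4. An enzyme can come through a heat step fully dissolved and still mostly drop out when it meets acidic buffer.

To find out, set up your usual reaction and centrifuge it after the hour. Load equivalent portions of supernatant and resuspended pellet on an SDS gel.

If the enzyme is mainly in the pellet, replace the heat step with a quick metal-affinity purification. Pass fresh, clarified lysate over cobalt or nickel resin, rinse with neutral buffer, and elute with about 240 mM imidazole at pH 7.4. Resist eluting straight into citrate at pH 4.6, since acidic elution can reduce recovery. Desalt, then bring the enzyme to pH 4.6 only in the reaction itself. Recheck solubility and lactose hydrolysis before moving to whey.

This remedy has only qualitative support from another enzyme. If your heated lactase stays soluble, look elsewhere, starting with the actual reaction pH and your glucose assay.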